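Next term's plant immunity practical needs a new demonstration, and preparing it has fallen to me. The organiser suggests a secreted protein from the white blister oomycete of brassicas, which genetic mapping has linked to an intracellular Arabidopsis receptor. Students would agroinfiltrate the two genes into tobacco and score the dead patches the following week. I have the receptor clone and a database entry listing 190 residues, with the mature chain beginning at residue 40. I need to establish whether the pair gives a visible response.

A mature chain beginning at 40 implies a 39-residue signal peptide, which is long enough to make me question the annotation. Beyond about 30, I worry that the predicted cut takes useful protein with it. That could leave the class with green leaves when a slightly longer version would respond strongly. An untrimmed version might work, but certain effectors fail in that form.

Before writing the handout, I will obtain the full coding sequence and consult two predictors. My pilot will compare proteins beginning at positions 1, 21, 27, 33 and 40, along with any other predicted start. For a protein beginning at residue n, I amplify from nucleotide 3n − 2 through the native stop, supplying a start codon for each truncation.

I will hold the vector constant, test each with and without the receptor, and include a proven pair. Students will get whichever version reliably causes receptor-dependent necrosis. Since these cut positions come from scant experience with fungal effectors, I would recheck a blank pilot in resistant and susceptible host plants if possible.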